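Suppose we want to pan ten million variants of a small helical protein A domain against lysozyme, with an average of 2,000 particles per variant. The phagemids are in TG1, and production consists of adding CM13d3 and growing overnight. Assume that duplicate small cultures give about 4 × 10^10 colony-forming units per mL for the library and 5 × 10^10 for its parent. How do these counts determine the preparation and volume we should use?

Each colony on a titer plate arises from a cell that received a phagemid particle. Correcting the count for dilution and sample volume gives the titer T. A volume V then contains T × V infectious particles, and sharing them among N clones gives an average of C = T × V / N copies. The required volume is therefore V = C × N / T.

T must belong to the library, because those are the particles being panned. This matters for randomized RECK CC4, where CM13d3 superinfection of F-positive cells gives several logs less phage than the parent does. Each lost log multiplies the required volume by ten, which is why CC4 pools are electroporated into DH5alpha already holding the helper.

Here, the library's own titer is 80% of its parent's, so there is no such deficit to repair. Substitution gives V = 2,000 × 10^7 / (4 × 10^10) = 0.5 mL, a convenient panning volume. Keep superinfecting TG1, and use 0.5 mL of the supernatant.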